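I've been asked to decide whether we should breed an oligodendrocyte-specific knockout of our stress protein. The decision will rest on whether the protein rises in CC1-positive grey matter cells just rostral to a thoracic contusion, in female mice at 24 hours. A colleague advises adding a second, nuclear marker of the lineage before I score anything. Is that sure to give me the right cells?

With CC1 alone I would be scoring neurons too, because they stain near the lesion a day after contusion. A neuronal protein could then send us into months of breeding the wrong mouse.

So yes, adding SOX10 is the right first move, though it isn't guaranteed. Neurons lack SOX10, so requiring it should exclude them whatever produces their signal, but that is reasoning I still have to test on our sections.

I'll stain injured and sham cord for CC1, our protein and SOX10, using a non-mouse SOX10 antibody, and score only CC1-positive cells with a SOX10-positive nucleus. Adjacent sections will get everything except CC1, with matching secondaries and exposure.

If that channel still lights up, I can claim only lineage identity, since precursors have SOX10 too. I would then rule out autofluorescence, try a mouse IgG block and repeat the control.

I'll recommend the cross if the protein rises in confirmed oligodendrocytes. If I can't confirm them, I'll report the cells as unresolved, possibly neurons, and hold the breeding.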